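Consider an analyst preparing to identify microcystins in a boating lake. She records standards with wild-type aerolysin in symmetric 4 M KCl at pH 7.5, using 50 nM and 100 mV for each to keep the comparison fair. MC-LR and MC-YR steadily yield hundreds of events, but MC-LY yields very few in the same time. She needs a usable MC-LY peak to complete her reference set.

Equal concentrations do not suit all congeners. Aerolysin takes up microcystins readily and holds MC-LY especially long. Thus 50 nM, appropriate for MC-LR, can give MC-LY blockades that have two levels and fail to end. Topping up the chamber compounds the problem.

The analyst should lower MC-LY to 25 nM at most and repeat the whole set at 160 mV, where hydrophobic congeners depart sooner. Event shape then guides her. Continued stepping requires further dilution, whereas isolated, single-level events that regain the baseline require only a longer recording.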